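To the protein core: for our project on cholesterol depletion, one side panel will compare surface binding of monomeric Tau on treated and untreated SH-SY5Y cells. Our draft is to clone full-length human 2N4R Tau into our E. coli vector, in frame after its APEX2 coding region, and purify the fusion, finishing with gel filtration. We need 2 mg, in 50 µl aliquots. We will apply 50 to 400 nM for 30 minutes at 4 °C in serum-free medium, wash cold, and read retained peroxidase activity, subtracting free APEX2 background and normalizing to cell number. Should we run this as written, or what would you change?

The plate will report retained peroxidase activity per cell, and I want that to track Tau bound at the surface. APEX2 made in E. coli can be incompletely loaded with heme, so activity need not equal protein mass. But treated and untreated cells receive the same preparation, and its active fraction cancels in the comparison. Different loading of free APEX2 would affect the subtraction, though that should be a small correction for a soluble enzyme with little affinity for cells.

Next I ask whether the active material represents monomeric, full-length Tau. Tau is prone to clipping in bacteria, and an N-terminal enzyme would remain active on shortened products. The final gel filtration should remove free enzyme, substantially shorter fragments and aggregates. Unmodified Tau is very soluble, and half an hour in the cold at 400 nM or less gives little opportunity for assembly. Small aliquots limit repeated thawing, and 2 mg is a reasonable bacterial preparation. During that half hour, some part of Tau must touch the cell surface and grip it firmly enough to survive washing. In this construct it does so with a folded 27 kDa enzyme attached to its first residue. Could that get in the way? The basic repeats that bind heparan sulfate are distant, but I cannot assume they make the only necessary contact. And unlike poor heme loading, lost binding would not cancel between groups. It would leave nothing to compare.

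I cannot tell from the sequence which end tolerates the enzyme. It took experiments, so far few in number, to find that N-terminal APEX2 tends to abolish Tau binding to SH-SY5Y cells, while C-terminal APEX2 permits it. The enzyme may cover a binding region near the N-terminus, though that explanation is unconfirmed.

I would reclone with APEX2 at Tau's C-terminus and keep the assay conditions, since the draft is likely to read near background. Before scaling up, I would titrate a small preparation on untreated cells to check for dose-dependent retention above free APEX2.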